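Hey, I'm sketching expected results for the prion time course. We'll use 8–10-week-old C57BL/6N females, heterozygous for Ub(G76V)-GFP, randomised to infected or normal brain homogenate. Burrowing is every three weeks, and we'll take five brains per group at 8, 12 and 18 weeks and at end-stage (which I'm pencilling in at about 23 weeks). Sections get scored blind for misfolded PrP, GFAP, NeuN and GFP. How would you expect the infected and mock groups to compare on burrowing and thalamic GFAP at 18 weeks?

At 18 weeks I'd expect the infected mice to burrow much less than the mocks and to have much stronger thalamic GFAP staining. Sketch the mocks as still emptying most of the tube, with sparse GFAP, and the infected group as shifting only a small part of it, with widespread, enlarged reactive astrocytes.

If end-stage is around 23 weeks, 18 weeks is nearly 80% of the way through the course. With the usual mouse-adapted strains, the thalamus accumulates misfolded PrP early, and astrogliosis follows well before overt illness. Burrowing also falls early, as synaptic function deteriorates, so it should be clearly reduced even if the mice still look fairly well. The exact onset will depend on strain, dose and route.

I did wonder whether the reporter, as an extra proteasome substrate, could alter the disease itself. It would have to take up a substantial share of degradation capacity, though, and it's a small addition to everything a cell normally turns over. Both groups carry it, and even a shift of a week or two in the course would leave 18 weeks well within established disease. It doesn't change the prediction.

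For your plot, I'd have GFAP rising by about 12 weeks and burrowing starting to fall at roughly 12 to 15 weeks, with both curves well separated from the mocks by 18. Five brains per group should be enough to see a GFAP difference that large.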